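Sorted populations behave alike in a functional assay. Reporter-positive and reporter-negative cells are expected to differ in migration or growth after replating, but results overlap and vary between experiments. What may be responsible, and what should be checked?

Most often the two fractions are less different than the gates suggest, either because they overlapped at sorting or because cells switch state after replating. Rerun each fraction immediately, then at 24 hours and at the assay endpoint. Immediate overlap calls for stricter doublet exclusion and well-separated gates, such as the top and bottom 15 to 20%. Later convergence suggests switching or overgrowth by contaminants, so shorten the assay.

Next, check by qPCR or staining that the endogenous gene differs between fractions. Stable GFP can outlast expression, while silencing puts expressing cells in the negative gate. A surface marker or destabilised reporter may then work better. Some reporters also lag while the gene is switching on, which tighter gates won't fix. If many freshly sorted negatives stain for the protein, try a later day when reporter and staining agree.

Sorting stress can also flatten real differences. Compare unsorted cells with cells passed through the sorter without selection. If the latter perform worse, use a 100 µm nozzle at low pressure, collect into complete medium and allow overnight recovery.

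Variation between experiments often comes from plating, so recount viable cells and check attachment the next morning. Include a control known to change migration or growth, and keep migration assays under about 24 hours to limit proliferation effects. Mixing differently labelled fractions in one well removes much of the noise.

Analyse at least three independent sorts as paired comparisons. If the fractions stay distinct and the controls work, the marker may simply not predict that behaviour.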